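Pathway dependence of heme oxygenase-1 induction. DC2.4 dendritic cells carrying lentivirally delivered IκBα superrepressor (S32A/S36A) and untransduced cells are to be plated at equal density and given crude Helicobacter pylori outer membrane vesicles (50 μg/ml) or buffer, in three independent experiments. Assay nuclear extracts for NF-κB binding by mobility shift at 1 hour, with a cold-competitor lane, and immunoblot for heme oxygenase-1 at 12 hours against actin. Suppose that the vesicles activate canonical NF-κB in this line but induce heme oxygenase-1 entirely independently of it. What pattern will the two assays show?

I'll start with what the superrepressor does. Without serines 32 and 36, IκBα cannot be phosphorylated by IKK and sent for degradation, so it holds canonical NF-κB dimers in the cytoplasm. One hour is a sensible time to see that block, and 12 hours allows heme oxygenase-1 protein to accumulate.

My first concern is that the comparison cells are untransduced, so lentiviral exposure differs along with the transgene. Could transduction itself raise heme oxygenase-1, which is a stress protein? To hide induction, it would have to push the baseline close to the maximum. Responses to vector entry are generally modest and fade as the cells recover, so I think that unlikely, and the buffer-treated transduced lane would reveal it.

I also wonder whether losing NF-κB survival signalling could let the vesicles kill the transduced cells, since they carry inflammatory ligands and will provoke some TNF. Death would have to be extensive within 12 hours to erase an induction normalised to actin. Some loss is plausible, and I would look at the wells before lysis, but nothing here suggests that much. Finally, incomplete transduction would leave some nuclear NF-κB. That would weaken the contrast, but the mobility shift measures it directly, and it would not alter induction by an independent route.

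So I expect the two assays to diverge. At 1 hour, vesicles will give a strong NF-κB shift in untransduced cells, which cold competitor will abolish, while the superrepressor cells will show a much weaker or near-basal shift. At 12 hours, heme oxygenase-1, at about 32 kDa, will rise above the buffer controls to a similar extent in both populations, with actin steady. NF-κB binding is blocked while heme oxygenase-1 induction is preserved.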